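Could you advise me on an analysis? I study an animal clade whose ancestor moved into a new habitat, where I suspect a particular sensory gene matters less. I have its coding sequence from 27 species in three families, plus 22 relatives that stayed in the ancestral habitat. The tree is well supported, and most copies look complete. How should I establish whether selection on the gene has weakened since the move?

Plan on getting an answer for each family. RELAX estimates an exponent, K, in ω(test) = ω(reference)^K, where ω is dN/dS. Values below 1 mean relaxation, and values above 1 mean intensification. If all three families share one K, a single family can produce significant intensification even though another is relaxed. A tiny p-value and good convergence offer no protection.

1. Verify any premature stops, frameshifts and splice-site mutations, and place them on the tree. Unshared mutations suggest separate losses. Retain alignable pseudogenes with their disrupted codons masked.
2. Commit to the families as your partitions before seeing results. Do so even if every copy is intact, since constraint can weaken before a gene breaks.
3. Fit the entire clade against the 22 relatives for a provisional answer.
4. Most importantly, fit each family in turn, with its internal branches. Explicitly assign those same relatives as reference, and leave the other two families unlabelled so that they stay out of it. Adjust the p-values for multiple testing.
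5. Compare the K values. If they point the same way, the overall fit is a fair summary. If they disagree, report them by family, make no general claim, and repeat the overall fit without the family that seems to drive it.
6. Check each answer against your mutation map and branch-model dN/dS. Intensification among pseudogenes suggests mixed regimes or misalignment. Remove the pseudogenes and refit to learn whether intact copies are relaxed too.
7. Use identical partitions on related genes to see whether the change is specific to yours.

Avoid dividing down to a few short branches, because power drops, and read nonsignificant results as inconclusive. Relaxation alone does not show that the gene has stopped working. Where copies are too decayed to align, rely on their inactivating mutations instead.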